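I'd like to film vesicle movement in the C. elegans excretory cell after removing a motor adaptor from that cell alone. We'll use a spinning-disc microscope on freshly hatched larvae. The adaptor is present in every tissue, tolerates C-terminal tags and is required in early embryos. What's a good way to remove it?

Best answer: "That cell alone" will depend on a driver's selectivity before hatching. Tools often reach cells that their original description overlooked, and the target inherits the blame. A fly "brain" driver can produce an apparent sleep rebound that probably comes from nerve cord neurons. You could likewise mistake the consequences of damaged neighbours for a direct transport defect.

The familiar pgp-12 and glt-3 promoters both express in other embryonic tissues. Instead, tag the endogenous adaptor with ZF1 and drive ZIF-1 from the 785 bp T28H11.8 promoter, checking its reporter in whole embryos and confirming that neighbours retain the adaptor. The worm's own ZIF-1 attacks tagged proteins in early somatic cells, so build the strain in zif-1(gk117), and check hatching and canals in a tag-only, no-driver control.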